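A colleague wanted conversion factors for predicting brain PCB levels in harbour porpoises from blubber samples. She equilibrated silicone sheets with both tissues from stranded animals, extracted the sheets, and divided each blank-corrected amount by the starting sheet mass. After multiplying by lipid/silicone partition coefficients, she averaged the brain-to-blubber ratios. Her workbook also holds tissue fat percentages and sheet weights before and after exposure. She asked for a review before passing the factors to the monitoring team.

The factors need recalculating, because they probably underpredict brain levels. Silicone absorbs some lipid, and the PCBs in that lipid end up in the extract. This would cancel in a ratio if uptake were equal, but organs can differ twofold or more. Gains of roughly 0.3% in brain and a little over 1% in blubber would leave a factor about 15% too low.

For every sheet, calculate f = (final mass − m)/m, where m is its starting mass. Then calculate C = A/[m(1 + Kf)], where A is the blank-corrected amount and K is the congener's lipid/silicone partition coefficient, roughly 23 if unknown. Rebuild the ratios within each porpoise from K × C, and show both versions.

Do not estimate f from the fat percentages. Uptake does not follow them: brain tends to give about half the gain of kidney, although kidney is leaner. These typical gains rest on little evidence, so let the recorded weights decide, and check the small brain gains against blanks and replicate sheets.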